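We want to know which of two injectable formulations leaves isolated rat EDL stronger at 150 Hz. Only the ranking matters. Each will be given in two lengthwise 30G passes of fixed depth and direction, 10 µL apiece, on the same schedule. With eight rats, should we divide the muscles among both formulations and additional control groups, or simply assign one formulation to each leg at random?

Best answer: Piercing a fibrous tissue before testing it can weaken it out of proportion to the hole, probably because fibers fail whole wherever they are hit. With your technique, expect the needle alone to take about 30% of maximal specific force, mostly at high frequencies, whereas that volume of saline adds nothing detectable.

This misleads when the groups compared differ in their punctures, as injected and untouched muscles do. Yours receive identical passes. Both will bear the cost, and measuring it separately couldn't change which formulation ranks higher.

Take the second option. Use all eight pairs for the direct comparison, and analyze the within-rat differences in specific force.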